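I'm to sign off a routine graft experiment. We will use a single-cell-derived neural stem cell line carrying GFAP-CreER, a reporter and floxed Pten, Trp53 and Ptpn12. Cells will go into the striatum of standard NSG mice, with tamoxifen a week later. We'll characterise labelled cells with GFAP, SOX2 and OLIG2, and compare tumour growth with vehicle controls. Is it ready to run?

Rejection is the obvious worry, but NSG hosts are profoundly immunodeficient.

I pause longer over checking a promoter only against its expected lineages, since mutations can amplify overlooked cells that share it. A zebrafish pacemaker reporter misleads that way when labelled cells of the heart's surface accumulate in a double mutant. In GFAP-CreER mice, rare recombined skin endothelial cells can give angiosarcoma with these three deletions, though not with Pten/Trp53 alone, so there I would search CD31-stained vessels.

But that requires the animal's endothelium to carry the driver and floxed alleles. Our hosts have neither. Only the neural clone can recombine, wherever the tamoxifen travels. I'll approve the existing panel and run the experiment without a skin vessel survey.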